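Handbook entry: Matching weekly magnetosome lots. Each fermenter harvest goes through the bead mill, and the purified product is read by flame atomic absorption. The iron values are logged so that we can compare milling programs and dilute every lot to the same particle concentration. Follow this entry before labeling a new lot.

1. Count cells with a permeant DNA stain before and after milling, because the unbroken fraction, u, can survive magnetic washing and 60% sucrose.

2. Calculate the inflation factor, 1 + ku/[f(1 − u)], because magnetite's share of cellular iron, f, may be just 0.25–0.45. Try 0–1 for k, the recovery of cells relative to magnetosomes. With k = 1, 90% breakage reads about 25–45% high, flattering weaker milling.

3. Inspect by electron microscopy, then remill and repurify any lot containing cells before assaying it, because the factor is an unvalidated estimate.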